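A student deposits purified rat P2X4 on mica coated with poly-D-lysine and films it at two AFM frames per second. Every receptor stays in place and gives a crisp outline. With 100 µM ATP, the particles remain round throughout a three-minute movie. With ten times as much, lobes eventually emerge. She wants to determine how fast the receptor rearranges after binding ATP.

Such movies can arise when a coating grips receptors tightly enough to hinder their response.

**Why does adding more ATP fall short?** It leaves any restraint in place, so the timing may reflect the surface.

**What should she do instead?** She should treat bare mica for 30 minutes with 1 M KCl in 10 mM Tris-HCl, pH 8.0, rinse, adsorb receptors, and photolyze 200 µM caged ATP during imaging. Changes should take seconds.

**How can she resolve receptors that now wander?** She should locate them frame by frame, then align and average about ten per time point.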